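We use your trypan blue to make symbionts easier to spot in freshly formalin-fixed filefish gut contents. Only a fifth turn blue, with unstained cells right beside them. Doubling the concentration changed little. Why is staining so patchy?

The dye is probably working normally. Trypan blue enters cells with damaged membranes, and symbionts fixed alive in 10% formalin can still exclude it during brief staining. Your blue fifth were probably already dead at fixation, so more dye won't stain their intact neighbours.

This isn't widely validated, so check by heating some unfixed symbionts at 80 °C for 20 minutes, then fixing and staining as usual alongside healthy ones. Nearly all the heated cells should turn blue while the healthy ones stay brown. If so, your brown fraction estimates the share alive at fixation. If heated cells stay brown, wash and disperse the sample, since mucus and debris can hold back dye.

For spotting every symbiont, try a drop of Lugol's iodine on a separate aliquot, which darkens their starch, or use their red chlorophyll fluorescence under blue excitation, keeping samples cold and dark. In plain brightfield at 400×, look for golden brown spheres about 10 µm across, and count both brown and blue cells.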